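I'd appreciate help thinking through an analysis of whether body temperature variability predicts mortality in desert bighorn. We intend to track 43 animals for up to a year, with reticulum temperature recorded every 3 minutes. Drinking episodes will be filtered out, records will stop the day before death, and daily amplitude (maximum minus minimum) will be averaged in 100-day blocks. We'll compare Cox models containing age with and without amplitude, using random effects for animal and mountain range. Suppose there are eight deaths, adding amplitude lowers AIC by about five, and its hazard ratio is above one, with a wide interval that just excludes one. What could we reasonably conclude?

You could reasonably conclude that sheep with larger daily temperature swings tended to be at greater risk of dying, after allowing for age. The evidence would be moderate, and the size of the effect poorly known.

An AIC drop of five gives the amplitude model roughly twelve times the weight of the age-only model. However, a Cox model's information comes mainly from the deaths, and eight is few for two predictors plus random effects, which explains your wide interval.

Amplitude rests on just two readings a day, so could the measure itself create the association? That would require spurious extremes to be persistently more common in animals that later died. Reticulum contents change temperature smoothly, the main source of sharp excursions is the drinking you already filter out, and a stray 2°C error shifts a 100-day mean by only 0.02°C. Maximum minus minimum is therefore a sound measure here.

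Report the hazard ratio with its interval, and describe amplitude as a promising marker of mortality risk, without claiming that it causes death.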